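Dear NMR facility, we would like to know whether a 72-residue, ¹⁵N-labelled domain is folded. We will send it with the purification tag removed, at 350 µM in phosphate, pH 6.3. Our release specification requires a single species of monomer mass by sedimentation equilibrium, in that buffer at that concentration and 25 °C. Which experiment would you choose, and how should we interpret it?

A floppy tag often crowds the middle of a spectrum, but yours will be gone. The other thing I look for is a verdict drawn from concentrated material alone, since molecules that gather into particles may cease to register. A plant extract can even seem gentler on cells at high doses, possibly because its harmful components fall out of solution. With proteins, large particles lose their dispersed NMR peaks, and a folded domain can pass for a disordered one.

That requires association in the tube. Your specification establishes a monomer under the conditions we will use, so there will be no slowly tumbling aggregates to hide the core.

Send it as described, and we will run a standard ¹H-¹⁵N HSQC at 350 µM and 25 °C. Well-dispersed backbone peaks will indicate a fold. If you get a nearly full set of sharp peaks between 7.8 and 8.5 ppm, treat the domain as probably disordered and review its boundaries, cofactors and any disulfides.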